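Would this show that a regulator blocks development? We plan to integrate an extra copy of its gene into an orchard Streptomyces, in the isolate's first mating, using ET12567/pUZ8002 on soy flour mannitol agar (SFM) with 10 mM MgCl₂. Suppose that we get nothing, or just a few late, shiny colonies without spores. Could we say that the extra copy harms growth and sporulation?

You would be testing a gene and an unproven delivery method together. With no baseline, whatever the method does gets credited to the gene.

Both your outcomes can arise without any insert. SFM sometimes yields no exconjugants from an isolate, for reasons unknown, and added magnesium can make real ones shiny and sporeless. You could report a defect that belongs to the plates.

As the agar may determine whether you recover anything, run casein starch agar next to SFM straight away, with the same magnesium and an empty-vector mating on each. Try S17-1 as well, because this methylating donor can deliver upwards of ten times more colonies. Keep plates ten days or longer, and save the shiny colonies. Restreak them on selective agar without added magnesium or calcium, confirm integration, and only then compare sporulation with the empty-vector strain.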